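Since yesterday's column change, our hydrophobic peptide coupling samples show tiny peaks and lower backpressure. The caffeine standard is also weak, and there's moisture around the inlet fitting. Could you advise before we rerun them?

You almost certainly have a leak at the column inlet. That explains the moisture, the lower pressure and the weak caffeine, since part of each injection escapes before reaching the column. Hold the samples until it's fixed.

Stop the flow, let the pressure fall and undo the fitting. Check the ferrule and tube end for damage, then push the tubing fully into the port and hold it there while tightening. A steel ferrule swaged on the old column may sit at the wrong depth for this one, so replace it, along with the capillary if necessary, rather than tightening harder. PEEK fittings are convenient, but check their pressure rating.

Bring the flow up gradually and hold a dry tissue against both column connections after five minutes. Equilibrate for at least ten column volumes, then inject caffeine three times. You want steady pressure and retention, with areas near their old values and agreeing within about 2%.

If a new fitting still weeps, try the old column, as the new port may be damaged. If everything is dry but caffeine stays weak, try a fresh standard, then purge the injector and check its valve for leaks.

Once caffeine passes, run a blank and one known peptide sample, making sure it hasn't precipitated while waiting. Rerun everything since the change, because those areas aren't reliable.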